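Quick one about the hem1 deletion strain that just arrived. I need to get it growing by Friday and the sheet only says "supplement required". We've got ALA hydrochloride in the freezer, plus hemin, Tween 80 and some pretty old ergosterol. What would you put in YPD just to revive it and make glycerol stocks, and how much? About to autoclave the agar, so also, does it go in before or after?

Use the ALA hydrochloride at 50 mg per litre of YPD (about 0.3 mM), and add it after autoclaving, once the agar has cooled to about 50 to 55 °C. Hem1 makes ALA, so supplying it lets the cells make their own heme, and you won't need the other three supplements.

Make a 50 mg/mL stock in water, filter sterilize it, and add 1 mL per litre to both agar and broth. Don't neutralize the stock, because ALA breaks down at neutral or alkaline pH. Freeze aliquots at −20 °C, and keep the plates cold and dark for use within a couple of weeks. Pour two or three plain YPD plates before adding the ALA.

Streak onto both kinds of plate and allow two to three days at 30 °C. You should get good colonies only with ALA, although carried-over supplement can support a little growth without it. Grow a colony overnight in 5 mL of YPD plus ALA, mix 1:1 with sterile 30% glycerol, and freeze several vials at −80 °C. If Friday is tight, also start a broth straight from the shipment today and freeze that as insurance.

If growth is poor after three days, try fresh ALA at 100 to 250 mg per litre. The next fallback is hemin at about 20 mg per litre, freshly dissolved in 0.1 M NaOH and also added after autoclaving. I'd leave the old ergosterol alone, since it oxidizes in storage and, even with Tween 80, only covers the lipid requirements without restoring respiration.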